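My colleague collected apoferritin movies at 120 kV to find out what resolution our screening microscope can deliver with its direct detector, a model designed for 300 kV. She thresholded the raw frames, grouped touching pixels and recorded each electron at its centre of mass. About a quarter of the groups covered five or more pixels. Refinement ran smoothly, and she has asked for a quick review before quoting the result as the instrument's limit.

She should recount before quoting it. In those larger groups, a weak tail, probably from backscattering, pulls the centre of mass off the entry point. Even the brightest pixel locates them better. The best choice is to give each pixel of an N-pixel group 1/N of a count when N is at least five, keeping centres of mass for the rest. Misplaced electrons then contribute less fine-scale noise. This ranking rests on one detector model, so she should compare half-map correlations under fixed alignments, then rerun everything from motion correction.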